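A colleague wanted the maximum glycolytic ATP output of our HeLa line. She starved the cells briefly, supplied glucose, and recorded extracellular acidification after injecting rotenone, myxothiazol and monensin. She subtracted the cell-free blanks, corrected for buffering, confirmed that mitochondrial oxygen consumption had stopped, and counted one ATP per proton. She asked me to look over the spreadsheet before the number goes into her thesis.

Every well with cells received glucose, so nothing shows what the assay reads without sugar. After these drugs, sugar-free cells can register about a sixth of the glucose value despite her corrections. That estimate rests on limited evidence, so she needs her own. She should repeat the run with glutamine-only and pyruvate-only wells, treated and analyzed identically. The thesis should give the glucose result G, each apparent sugar-free capacity B, and B/G. Calculating G − B within each experiment shows the possible overstatement, but it is not a validated correction, because glucose might change the background.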